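A metabolite analyst naturally assumes that peaks below the software's default intensity limit are noise. On some instruments, however, they include the faint companion ions needed to work out a compound's mass. The main peaks survive, so detection looks healthy while mass assignment fails.

A fly geneticist likewise assumes that a normal-sized PCR product, after a transposon has been removed, means a normal gene. Yet such a line can lack detectable protein, possibly through a small, distant lesion. In both fields, a screen suited to conspicuous positives throws out quieter ones.

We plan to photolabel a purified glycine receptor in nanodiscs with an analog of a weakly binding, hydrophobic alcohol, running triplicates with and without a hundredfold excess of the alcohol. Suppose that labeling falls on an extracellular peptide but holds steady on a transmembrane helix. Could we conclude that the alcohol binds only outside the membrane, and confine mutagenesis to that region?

That conclusion treats failure on one criterion as proof of absence, which erases any real case lacking the expected trait. The helix stands where the faint ion and the normal-looking fly line stood, and we could lose the pocket responsible for the drug's effect. Retesting at the lowest measurable probe concentration may reveal protection, but a real site can resist even then. As with the flies, we need another assay.

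Real sites can keep their label through a hundredfold excess, for reasons still unsettled. The extracellular site therefore gains priority, while the helix remains unresolved. Titrate the probe across its active range and look for early labeling that levels off. If the helix shows this, seek a pocket by structure or docking, allowing one or two helical turns from the adduct. Then mutate its lining and measure both baseline function and alcohol response.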